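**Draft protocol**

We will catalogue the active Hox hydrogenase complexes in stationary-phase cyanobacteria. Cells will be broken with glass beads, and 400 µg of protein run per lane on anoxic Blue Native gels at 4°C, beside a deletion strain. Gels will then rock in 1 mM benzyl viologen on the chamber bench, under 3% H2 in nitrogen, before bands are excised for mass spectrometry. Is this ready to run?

**Comments**

One input here is fixed by the equipment, yet it decides what gets counted. When responders have different thresholds, a low setting makes some seem nonexistent. Healthy long pieces of rat lymph vessel, for instance, rarely react to a pressure gradient that inhibits contractions in short pieces, probably because too little shear reaches the wall.

Your inherited setting is the chamber gas, which yields about 25 µM dissolved hydrogen instead of a possible 800 µM. It can leave even a major Hox complex undetected, so your catalogue would probably be short. The evidence is from one enzyme, without an established mechanism. Hydrogen pressure can govern which forms appear, so revise the staining first.

1. Seal the gel and anoxic dye in a gas-tight vessel inside the chamber.
2. Flush with 100% H2 at a safely vented station, and stain under it until no new bands appear.
3. Keep chamber gas only for a duplicate matched in load, dye and time.
4. From the pure-hydrogen gel, excise every band missing from the deletion lane.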